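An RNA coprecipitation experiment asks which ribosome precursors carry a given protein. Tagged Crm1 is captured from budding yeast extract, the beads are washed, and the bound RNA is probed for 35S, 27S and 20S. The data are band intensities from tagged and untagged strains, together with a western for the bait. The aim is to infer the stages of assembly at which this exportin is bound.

Signal above background reflects binding in the cell, multiplied by bait capture, multiplied by the fraction of complexes surviving handling. Standard Tris/acetate/magnesium/Triton buffer can bring that last factor near zero for Crm1 while sparing assembly factors. Blank lanes are therefore uninformative when known cargoes vanish too.

To improve survival, bind and wash in 15 mM Na2HPO4, 10 mM NaH2PO4 (pH 7.2), 150 mM NaCl, 2 mM EDTA, 50 mM NaF, 0.1 mM sodium vanadate and 0.2% NP-40. Expect all three precursors without adding Ran. Evidence is limited, so check both formulations on a divided extract.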